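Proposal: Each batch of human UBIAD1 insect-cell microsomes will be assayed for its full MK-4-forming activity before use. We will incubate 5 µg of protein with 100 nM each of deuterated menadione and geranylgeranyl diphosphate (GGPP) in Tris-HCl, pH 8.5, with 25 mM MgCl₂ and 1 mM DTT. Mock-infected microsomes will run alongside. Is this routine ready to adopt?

Review: Host-cell activity is the obvious objection, and the mock microsomes answer it.

What remains untested is a supplement present in every tube because enzymes of this class usually want it. If it happens to impede the chosen substrate's reaction, all batches suffer together and no control exposes the loss.

At 25 mM MgCl₂, you risk understating activity throughout and discarding usable microsomes.

Magnesium up to 30 mM helps microsomal UBIAD1 with geranyl or farnesyl diphosphate, but with GGPP the effect can reverse, leaving MK-4 highest when none is added. Since laboratories do not all agree, run one check before adopting the routine. Compare 0, 0.1, 1, 10 and 30 mM added MgCl₂ with GGPP, and omit the supplement unless it brings a gain. Confirm that pH 8.5 suits your material, and repeat both tests for other preparations, choosing magnesium afresh for any other donor.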